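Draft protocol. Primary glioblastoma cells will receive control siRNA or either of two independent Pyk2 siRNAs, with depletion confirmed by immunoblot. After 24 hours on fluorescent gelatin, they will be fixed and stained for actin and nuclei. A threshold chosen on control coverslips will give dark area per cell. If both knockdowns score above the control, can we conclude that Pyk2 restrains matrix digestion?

Comments. Off-target silencing is the usual objection, but agreement between two independent siRNAs would make it unlikely.

The weaker point is that the score assumes a thin layer stays anchored under every treatment. When forces exceed a film's adhesion, the instrument ends up measuring exposed support. In wetting experiments, heavy doses of ionic liquid can displace a carbon coating, so that droplets apparently on carbon actually sit on the material beneath.

Here cells could do the displacing, and exposed glass would be recorded as digestion. Both siRNAs could share this effect, so higher scores might even conceal reduced digestion.

The conclusion would not yet follow. Pyk2 knockdown can make primary glioblastoma cells fold and tear gelatin that is stable under controls, probably through increased contractility. Add these steps.

1. Examine unprocessed gelatin and actin images from all three groups, blind to treatment.
2. Outline sharp-edged gaps adjoining bright folds, and report torn area separately.
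3. Repeat ambiguous conditions with GM6001, a metalloprotease inhibitor that should remove most digestion but leave tears.
4. Exclude tears and folds before background estimation and thresholding, taking nuclei from the same regions.
5. Report the fraction of cells excluded, and claim increased digestion only if it remains after exclusion across independent experiments.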